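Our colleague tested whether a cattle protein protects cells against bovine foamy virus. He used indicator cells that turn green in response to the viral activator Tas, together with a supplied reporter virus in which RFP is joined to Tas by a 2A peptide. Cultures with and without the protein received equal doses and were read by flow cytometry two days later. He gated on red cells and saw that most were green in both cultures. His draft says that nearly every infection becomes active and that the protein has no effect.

Neither conclusion follows from this gate. Because RFP is translated together with Tas, a cell becomes red only if it is already making the protein that turns it green. Cells with silent or defective genomes stay dark and are counted as uninfected. If the cattle protein shuts down the internal promoter that starts Tas expression, affected cells leave the red gate, and those remaining still look fully active.

I would ask for the following revisions.

1. Return to the existing files and compare the red fraction f among all live single cells. At low multiplicity, the RFP titer is approximately f times the number of cells at infection, divided by the volume of stock added. With a linked marker, this is where inhibition appears. Label it a titer of active infections, since it may undercount infected cells roughly tenfold.

2. Use a reporter with constitutively driven RFP to ask how often infection becomes active. Expect the green share of red cells, p, to be nearer a tenth than a half. That guess is not established for bovine cells, so measure f and p in a low-multiplicity pilot.

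3. For each condition, acquire N = k/(f × p) cells, where k is the desired double-positive count. If f is 0.02 and p is 0.1, then 400 events require 200,000 cells. A fall in p to 0.01 raises that to two million. The relative standard error, sqrt((1 − p)/k), is about 5% in both cases.

4. Present titer and share together. With the constitutive marker, promoter inhibition should show mainly in the share.

5. Verify the indicator with constitutive, linked RFP and bovine Tas in an unrelated vector, allowing that this may oversupply Tas. Exclude spread by confirming that an integrase inhibitor added at 24 hours does not alter the 48-hour reading.

6. Before claiming an effect on expression, check integration by counting resistant colonies from a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control.

Any red-only cells could be defective or affected by the cassette, so calling them latent would require reactivation.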